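At a glance, a higher percentage of hormone released means that cultured gut crypts secreted more. Yet these little glands can detach in magnesium-free buffer, probably because their adhesion proteins need magnesium. Losing them during stimulation shrinks the total against which secretion is calculated. I note that when the test solution itself removes material, every replicate can agree and still be wrong.

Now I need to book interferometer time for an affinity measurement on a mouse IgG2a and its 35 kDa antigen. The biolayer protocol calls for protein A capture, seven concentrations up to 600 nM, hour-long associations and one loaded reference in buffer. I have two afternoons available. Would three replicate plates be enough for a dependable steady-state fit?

Before counting plates, I notice that a noncovalently held coating will spend an hour in a new solution, with nothing to confirm how much remains. If that solution loosens it, the late readings describe a depleted surface. My antibody stands where the crypts did, and antigen solution replaces the magnesium-free buffer. Here the loss would lower the reading, and three plates might give tight error bars around a false equilibrium.

Unlike the crypt workers, I can't just restore a missing ingredient. With some antibodies, it is binding the antigen that speeds escape from protein A. A buffer reference then understates the loss, and shedding can cancel enough binding to make a plateau.

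So the first afternoon goes to finding out whether this pair is affected. I will record equally loaded sensors in 600 nM antigen, unrelated protein and buffer for two hours, looking for an antigen-specific decline steeper than the reference. I will also run antibody coupled covalently to amine-reactive sensors. The replicates go on protein A only if there is no extra decline and the two formats agree. Otherwise I will replicate on the covalent surface.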